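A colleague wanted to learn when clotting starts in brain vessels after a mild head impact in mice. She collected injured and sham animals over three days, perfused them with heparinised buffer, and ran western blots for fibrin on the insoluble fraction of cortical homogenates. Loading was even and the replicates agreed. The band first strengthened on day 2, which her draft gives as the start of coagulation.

Perfusing before homogenising is routine, but it probably discards the drifting, loosely attached coagula that come first. Her blot therefore dates retained fibrin, and perfused shams cannot show what was lost. She should image injured and sham mice alive at earlier times, without heparin, using fluorescent fibrinogen and two-photon recordings through thinned skull. She should count moving and fixed coagula separately, then perfuse and blot those brains. Washout remains unproven, but excess live coagula alongside an unchanged band would show that day 2 is too late.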